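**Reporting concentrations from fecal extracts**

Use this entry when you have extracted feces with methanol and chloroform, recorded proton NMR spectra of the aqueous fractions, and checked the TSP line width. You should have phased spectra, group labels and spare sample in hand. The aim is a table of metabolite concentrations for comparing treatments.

1. Overlay 1–5 ppm at one scale, because sharp peaks can sit on broad background that inflates integrals. Flat, consistent baselines need no correction.
2. If baselines fan out, ultrafilter all samples through rinsed 3 kDa membranes to remove macromolecules.
3. If that is impractical, filter references from each group. In the unfiltered spectra, subtract each point's local minimum within ±175 Hz, then rezero on a signal-free region.
4. Tune one shared width against the references, since narrow searches erode peaks and wide ones leave background.
5. Reintegrate away from water, whose distortion widens.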